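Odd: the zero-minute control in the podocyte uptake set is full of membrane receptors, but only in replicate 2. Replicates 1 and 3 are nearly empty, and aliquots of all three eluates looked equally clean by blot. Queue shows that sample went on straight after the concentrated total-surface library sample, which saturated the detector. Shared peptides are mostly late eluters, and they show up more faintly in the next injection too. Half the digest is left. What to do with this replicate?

Keep the replicate and reinject it, because this is almost certainly LC carryover. The saturating sample before it, the late eluters fading across injections and the clean blot all agree.

- Run two or three high-organic washes, including the needle and trap, then confirm that a full-gradient blank is free of those peptides. If they persist, change the trap or column.
- Inject the remaining digest at the original load, saving some if volume allows. If it's clean, substitute that run and record why. If receptors persist after a clean blank, suspect digest contamination and redigest any leftover eluate.
- Rerun the following sample too, and exclude both contaminated files from normalization and match-between-runs.

In future queues, zero-minute controls go first and the library sample goes last, diluted and followed by washes.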